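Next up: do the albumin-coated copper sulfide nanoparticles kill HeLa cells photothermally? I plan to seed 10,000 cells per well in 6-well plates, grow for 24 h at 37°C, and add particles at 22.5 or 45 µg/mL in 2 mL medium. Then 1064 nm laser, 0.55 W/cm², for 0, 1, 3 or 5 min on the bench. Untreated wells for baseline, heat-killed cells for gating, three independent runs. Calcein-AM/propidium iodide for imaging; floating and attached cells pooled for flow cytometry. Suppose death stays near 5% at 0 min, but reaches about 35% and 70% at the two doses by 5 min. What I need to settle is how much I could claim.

My first thought is that the laser could be killing cells by itself, since I haven't explicitly included irradiated wells without particles. Two millilitres in a six-well plate is about 2 mm deep, and water absorbs roughly 3% of 1064 nm light over that path. At 0.55 W/cm² for five minutes, that gives around 5°C of warming with no heat loss at all, while the plate is cooling on the bench. Polystyrene and phenol red absorb little there, and this intensity is too low for direct damage to be likely. Besides, identical illumination gives 35% death at one dose and 70% at the other, which the laser alone cannot explain.

Next I wonder what else the particles do. The albumin should be harmless, but copper sulfide can release copper and generate reactive oxygen species. Death near 5% without light rules out much dark toxicity over this period, though light-driven chemistry could contribute. Is heat sufficient? If the suspension absorbs roughly 20 to 40% of the beam, it could warm by a few tens of degrees, so lethal heating is plausible and is the likeliest main cause.

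Could the readout mislead me? Copper can quench calcein, but that would not make cells positive for propidium iodide, which is how I would score death. Pooling floating cells also keeps the dead ones in the count.

I could therefore claim that these particles kill HeLa cells under 1064 nm light in a dose-dependent way, with little short-term dark toxicity, consistent with photothermal action. I would add a five-minute laser-only well, expecting near-baseline death, and record the medium temperature. Claiming that heat alone is responsible would need killing to disappear when the wells are kept cool during irradiation. I couldn't claim tumour selectivity or efficacy in vivo.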